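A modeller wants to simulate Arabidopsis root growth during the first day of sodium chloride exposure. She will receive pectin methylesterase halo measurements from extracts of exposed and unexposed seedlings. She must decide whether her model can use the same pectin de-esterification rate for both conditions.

**Would equal halos justify one rate?** No. Extractable activities match even though salt in the gel strongly increases measured activity and exposed seedlings' soluble pectin shows stronger de-esterification signals.

**What should she request?** She needs one unexposed extract tested on gels with and without 100 mM added NaCl, plus soluble-pectin dot blots from both groups, probed with 2F4 (with calcium) and LM18.

**Would stronger signals supply a new rate?** No. They might reflect stimulated enzyme or more easily extracted pectin. She should leave the rate under salt open and simulate both possibilities.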